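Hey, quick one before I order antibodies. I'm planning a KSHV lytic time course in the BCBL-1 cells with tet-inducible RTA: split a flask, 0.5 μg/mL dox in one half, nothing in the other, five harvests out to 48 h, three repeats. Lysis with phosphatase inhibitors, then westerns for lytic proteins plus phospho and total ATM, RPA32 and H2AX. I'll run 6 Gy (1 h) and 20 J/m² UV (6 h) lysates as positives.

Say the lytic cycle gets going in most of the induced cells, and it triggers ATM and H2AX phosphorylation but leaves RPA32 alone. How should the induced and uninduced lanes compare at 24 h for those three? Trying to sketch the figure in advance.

At 24 h, draw phospho-ATM (Ser1981) and γH2AX (Ser139) clearly stronger in the induced lane, and phospho-RPA32 equally faint or absent in both. Total ATM, RPA32 and H2AX should be roughly level, with no extra slow-migrating RPA32 band. Lytic proteins should be strong with dox and barely visible without it.

With most cells reactivating, the ATM and H2AX response will easily show in a bulk lysate. Give the uninduced lane faint bands for both, since these tumour cells have some background signalling and a small fraction reactivate spontaneously.

Only one half gets dox, so could the drug itself produce those bands? That's very unlikely at 0.5 μg/mL. This is about 1 μM, a routine induction dose, and although it can modestly affect mitochondria, overt toxicity and DNA damage generally take much higher concentrations. I'd attribute the increase to lytic induction.

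For the positives, sketch strong phospho-ATM and γH2AX after 6 Gy, and strong phospho-RPA32 and γH2AX after UV. That UV lane shows your RPA32 antibody works, making the flat result interpretable.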